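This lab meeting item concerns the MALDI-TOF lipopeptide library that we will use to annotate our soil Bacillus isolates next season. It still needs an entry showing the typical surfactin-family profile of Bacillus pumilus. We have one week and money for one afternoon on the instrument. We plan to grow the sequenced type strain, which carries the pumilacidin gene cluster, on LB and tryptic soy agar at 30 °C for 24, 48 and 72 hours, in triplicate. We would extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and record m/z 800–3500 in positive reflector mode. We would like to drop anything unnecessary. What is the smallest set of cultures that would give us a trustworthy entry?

The tempting minimum is one medium at 48 hours in triplicate, so it is worth checking what that could miss.

Surfactin-family production rises at high cell density, and the product generally persists as growth slows. A 24-hour culture might be weak, while 72 hours mainly adds sporulation and lysis. Medium shifts homologue proportions through the supply of branched-chain amino acids, but usually preserves the core mass series. Your extraction and matrix suit these compounds, and competition between protons, sodium and potassium changes peak heights at predictable masses. None of this requires the full design.

The less secure assumption is that this strain makes a typical amount of product. A gene cluster establishes capacity, but output also depends on quorum signalling through ComP and ComA and on activation of the synthetase by Sfp. Production is costly, and laboratory propagation can favour variants that lose it. Bacillus subtilis 168, for example, carries the surfactin operon but lacks functional Sfp. Nothing you state shows that your type strain produces pumilacidin. If it is a poor producer, all eighteen cultures (two media × three times × three replicates) could fail together, and you have no second afternoon. Even a good spectrum from one strain would not establish what is typical of the species.

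Your cultures are therefore better spent on strains than on time points. I would grow the type strain and two independent, securely identified B. pumilus strains, preferably low-passage and including a known producer, on tryptic soy agar at 30 °C for 48 hours. Three strains in duplicate gives 3 × 2 = 6 cultures. Spot a surfactin standard alongside them so that a blank is interpretable.

From producers, I expect a series spaced by 14 Da at roughly m/z 1030–1120, including sodium and potassium adducts. I am fairly confident of that pattern, but unsure that the type strain will show it strongly. Build the entry from peaks shared by at least two strains. If you cannot borrow others this week, label the entry provisional and strain-specific, and do not record a blank as the species profile.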